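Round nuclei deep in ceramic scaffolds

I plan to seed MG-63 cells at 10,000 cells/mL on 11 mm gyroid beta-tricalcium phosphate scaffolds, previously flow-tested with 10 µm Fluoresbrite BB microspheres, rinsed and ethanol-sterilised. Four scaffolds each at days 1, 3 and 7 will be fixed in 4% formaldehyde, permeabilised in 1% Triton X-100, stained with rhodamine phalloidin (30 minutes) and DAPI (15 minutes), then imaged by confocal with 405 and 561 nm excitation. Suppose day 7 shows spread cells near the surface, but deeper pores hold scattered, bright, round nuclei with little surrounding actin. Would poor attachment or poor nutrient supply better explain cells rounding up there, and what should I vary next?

If I were an MG-63 cell settling into a deep pore, I would have hours to grip the same ceramic as my neighbours above. If I failed, medium changes and staining washes would probably remove me. If I starved, I might round up, but I would usually keep an actin rim or develop a shrunken, fragmented nucleus. Starvation also seems doubtful with such sparse seeding and open pores, particularly at depths a confocal can see.

Could phalloidin have missed me? It diffuses more slowly than DAPI, but 30 minutes should label a lone permeabilised cell in an open pore.

What else has been through those pores? Fluoresbrite BB beads are nucleus-sized, excited at 405 nm and bright in the DAPI channel. Rinsing can leave them lodged in rough ceramic, and ethanol does not dissolve polystyrene. Even slight retention would give scattered, bright spheres without actin.

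I therefore think these are most likely leftover beads, and I would vary neither attachment nor feeding yet. I would image a flow-tested, cell-free scaffold without DAPI, looking for uniform 10 µm spheres lacking chromatin texture. Then I would culture on scaffolds never exposed to beads, or identify nuclei with a far-red DNA stain.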